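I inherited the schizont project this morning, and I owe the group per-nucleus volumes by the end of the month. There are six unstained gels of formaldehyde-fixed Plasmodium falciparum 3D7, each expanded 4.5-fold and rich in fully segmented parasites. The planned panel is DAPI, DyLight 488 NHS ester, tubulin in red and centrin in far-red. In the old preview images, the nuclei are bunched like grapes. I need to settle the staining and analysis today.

Thresholding DAPI alone will probably join those nuclei, and I have no spare channel for a membrane dye. My instinct is to keep albumin away from an amine-reactive ester, but PBS alone would give me mainly rhoptries and plaques. I need the nuclear envelopes, which appear along with the parasite and red cell membranes when the dye is diluted in 3% bovine serum albumin/PBS. Merely blocking with it won't do.

After the block and primaries, then, I'll use that buffer for the ester at 10 µg/mL, plus secondaries and DAPI. The gels get 2.5 hours rocking under foil at room temperature, three 10-minute PBS-Tween washes, and water to re-expand.

From Airyscan stacks spaced at 0.25 µm, I'll take the ester channel away from DAPI, auto-threshold and make surfaces. Dividing by 91 corrects these DNA-based volumes for expansion.

The improvement hasn't been quantified, so I'll first split one gel between the two buffers and label the images accordingly. I want to see distinct rims, intact interiors after subtraction, and one surface per nucleus.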